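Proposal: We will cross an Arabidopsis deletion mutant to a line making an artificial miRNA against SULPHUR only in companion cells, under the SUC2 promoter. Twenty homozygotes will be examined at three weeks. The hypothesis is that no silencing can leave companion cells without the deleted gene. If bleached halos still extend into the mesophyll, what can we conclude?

Review: One component is removed and only an end result is scored, so an alternative pathway could cover for the loss. With SUC2, phloem delivery through primary plasmodesmata probably preserves halos in some mutants whose local transport is poor. That misleads anyone who credits the surviving halo to a particular route.

Your hypothesis, though, forbids escape by any route. The phloem may well contribute, but RNA carried that way has still left the companion cells. Bleached mesophyll would therefore show that the gene is not indispensable for silencing to get out. The SUC2 line answers this question, so make the cross and score the halos as proposed.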